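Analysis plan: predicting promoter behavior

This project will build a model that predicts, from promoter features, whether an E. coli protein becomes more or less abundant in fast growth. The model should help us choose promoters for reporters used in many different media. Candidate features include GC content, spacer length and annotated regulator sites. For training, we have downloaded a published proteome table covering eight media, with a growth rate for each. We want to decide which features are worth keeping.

The training targets will be consensus slopes drawn from all suitable studies. Slopes from the downloaded table alone carry its errors and its choice of media, and many would change sign elsewhere. A useful feature could therefore look irrelevant or act backward, and cross-validation within that table would not expose this.

We will gather wild-type, steady-state datasets whose growth rates vary twofold or more, aiming for dozens of conditions altogether. After matching gene identifiers and converting abundances to copy fractions, we will fit ln(fraction) against growth rate one dataset at a time, so that laboratory offsets cannot pass for growth effects. Each fit needs detection in half the conditions and at least three points. For genes present in most datasets, the target is Σ(k/SE²)/Σ(1/SE²), where k is a fitted slope and SE its standard error.

Before dropping any feature, we will recompute the targets from about 100 random selections of conditions at each of several sizes. If its correlation with the targets is still growing at the largest size, noise is probably masking some of its value, and we will keep it.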